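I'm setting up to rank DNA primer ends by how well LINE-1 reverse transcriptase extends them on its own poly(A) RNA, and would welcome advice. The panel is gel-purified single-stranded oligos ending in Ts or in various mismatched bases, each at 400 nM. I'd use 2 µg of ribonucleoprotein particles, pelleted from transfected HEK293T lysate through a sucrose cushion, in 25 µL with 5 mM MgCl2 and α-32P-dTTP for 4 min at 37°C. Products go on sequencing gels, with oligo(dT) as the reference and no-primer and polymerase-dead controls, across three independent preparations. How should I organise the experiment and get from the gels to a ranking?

With only dTTP present, the enzyme should copy poly(A) into a labelled ladder above each primer. Your pellet also contains ribosomes and other host enzymes, so the first concern is labelling unrelated to LINE-1. The polymerase-dead preparation measures that directly, provided you run it with each primer, and an RNase-treated reaction will confirm RNA dependence.

A nuclease could also trim a mismatched end and make it look extendable. It would have to process an appreciable share of the primers being used within four minutes, so I would expect it to affect mainly the weakest signals. You can check by incubating a few 5′-labelled mismatched primers with the particles and looking for shortening.

Finally, longer products carry more label, so intensity measures total incorporation rather than the number of primers extended. Once the first few Ts are added, however, all primers have much the same end, so their ladders should be similar and this is unlikely to reorder them.

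Your design should give a sound ranking. Keep primer length and upstream sequence matched where possible, and confirm with a strong and a weak primer that signal is linear with time and particle amount around your conditions. Run the whole panel from one master mix per preparation, with staggered starts, EDTA stops, a recovery marker and oligo(dT) on every gel. Phosphorimage below saturation, integrate the equivalent ladder window in each lane, subtract the matching polymerase-dead signal, and express the result as a percentage of oligo(dT). Average those percentages across preparations, treating overlapping primers as ties and those at background as undetectable. Report the order as relative extension efficiency at 400 nM, which includes both annealing and catalysis.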